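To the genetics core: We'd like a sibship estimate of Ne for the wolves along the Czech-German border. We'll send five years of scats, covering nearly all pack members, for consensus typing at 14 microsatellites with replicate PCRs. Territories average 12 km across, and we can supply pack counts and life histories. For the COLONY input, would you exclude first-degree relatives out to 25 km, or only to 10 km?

Reply: Allelic dropout is the usual concern with scats, but your replicated consensus genotypes already address it.

More consequential is that one of your options screens an almost complete population over twice the width of a family's ground. Screening on that scale goes beyond trimming locally repeated information. It selects which of the other families' members get counted, and an estimator can respond to that selection in unexpected ways.

At 10 km you would mostly remove young animals living with their parents. At 25 km you could also remove relatives that have settled and bred nearby. Although having fewer siblings should raise Ne, the wider setting can lower it by something like 40% in wolves. We can't tell you the mechanism, and the evidence comes from a single expanding population, but your sampling and markers are similar. Your population could look considerably more vulnerable than it is.

We recommend 10 km, to keep the exclusion near territory size. We'll simulate known relationships to set the first-degree threshold, perhaps around 0.45, and use COLONY's full-likelihood method. You'll also receive estimates and sample sizes for a shorter and a longer distance.

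Please send the life histories so that we can test the choice against Ne = (kN − 1)/(k − 1 + V/k). We need the number of territorial adults, N, and, for each completed life, the number of offspring that established territories, which gives the mean k and variance V. If too few lives are complete, we'll use your pack count as the approximate target.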